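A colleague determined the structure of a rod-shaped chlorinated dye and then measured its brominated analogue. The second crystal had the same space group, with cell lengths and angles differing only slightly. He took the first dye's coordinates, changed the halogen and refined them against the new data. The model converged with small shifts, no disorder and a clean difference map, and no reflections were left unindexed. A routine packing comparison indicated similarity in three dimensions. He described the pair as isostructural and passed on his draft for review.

The second structure refined directly from the coordinates of the first, in essentially the same cell and with the same symmetry. That detail settles the matter. The asymmetric unit, symmetry operations and lattice translations together place every molecule in a crystal, and all three correspond here.

Rod-shaped molecules do deserve care when a similarity search is the only evidence. XPac may report a 3-D construct that contains just alternate molecules, and a 15-molecule overlay in Mercury may cover a double layer without revealing how it stacks. For either result to mislead, though, some molecules must be arranged differently in the two crystals. Had half the dyes been reoriented, or successive layers displaced, the borrowed model would not have fitted cleanly. Nor are there unexplained reflections to suggest a doubled axis.

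His reading is therefore correct, and I request no further packing calculations. The draft can go forward with the word "isostructural", the usual table of cell parameters, the comparison settings and a sentence explaining where the starting model came from.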